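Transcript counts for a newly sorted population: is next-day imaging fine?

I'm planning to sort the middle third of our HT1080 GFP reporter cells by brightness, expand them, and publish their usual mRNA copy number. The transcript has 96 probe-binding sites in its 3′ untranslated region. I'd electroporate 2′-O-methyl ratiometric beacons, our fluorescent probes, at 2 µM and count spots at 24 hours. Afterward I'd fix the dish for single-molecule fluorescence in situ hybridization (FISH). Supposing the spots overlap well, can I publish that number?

You would be publishing a count from stimulated cells as their usual level. In this HT1080 reporter, 1.6–4.8 µM beacon raises mRNA and protein at 24 hours, more so as the dose increases. Good overlap cannot reveal this, because FISH and beacons see the same RNA.

Here is what to do instead.

1. Put 0.4–0.8 µM beacon in the electroporation mixture. In these cells, that range leaves expression at 24 hours without noticeable change and detects as well as higher doses. Below it, more transcripts go unseen.
2. Count between 30 minutes and 5 hours after loading. At 0.8 µM in this line, beacons miss roughly a quarter of FISH spots at 5 hours and over half at 24 hours. Keep the low dose even for early imaging, as the early effect of high doses remains an open question.
3. Report detected transcripts per cell, together with the dose and time.

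If you later change the line, construct, probe design or delivery, make two separate checks. For detection, titrate 0.05–4.8 µM, fix at 5 hours and perform FISH against the coding region. Match spots in three dimensions, calculate the matched fraction of each kind, and take the lowest dose at which matching plateaus. For expression, electroporate triplicates with no probe, that dose and 4.8 µM under identical settings. Run quantitative RT-PCR at your readout time and at 24 hours. Keep the working dose if it leaves expression unchanged. Otherwise lower it and repeat both checks, and if no dose passes, count by FISH in beacon-free cells.

A reply asks, "Can I really rely on the lower dose doing the job in my cells?"

Yes, for avoiding a noticeable rise, since you have the line, reporter, probe and delivery method in which it works. It won't show every molecule, but more probe wouldn't improve detection. Load 0.8 µM and count at 3 hours.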